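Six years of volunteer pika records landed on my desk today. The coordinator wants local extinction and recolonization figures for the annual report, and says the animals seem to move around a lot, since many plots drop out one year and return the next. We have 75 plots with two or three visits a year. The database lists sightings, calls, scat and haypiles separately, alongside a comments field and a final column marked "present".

I shouldn't start from that final column. One old haypile judged fresh at an empty plot can create both a colonization and an extinction, and so can a misplaced call. Some of this movement may be observer error.

I need binary visit records by sign, each with its own true detection probability p_s and false detection probability f_s. With one occupancy state z per plot-year, that gives y_s ~ Bernoulli(z·p_s + (1−z)·f_s).

What lets me tell p from f? The comments do. I'll treat confident sightings, fresh scat stuck or stacked with mucus, and same-visit fresh scat plus fresh hay as unambiguous, setting f = 0 and therefore z = 1. Remaining fresh scat, solitary haypiles and calls can be wrong. Old sign and calls not clearly within the plot become zeros.

After fitting by MCMC and checking predictions for each sign, I'll compare turnover under pooling, under f = 0, and without the scat-plus-hay rule, which is a judgment call. If volunteers seldom wrote enough to confirm a plot, I'll simplify and see how much the priors drive the answer.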